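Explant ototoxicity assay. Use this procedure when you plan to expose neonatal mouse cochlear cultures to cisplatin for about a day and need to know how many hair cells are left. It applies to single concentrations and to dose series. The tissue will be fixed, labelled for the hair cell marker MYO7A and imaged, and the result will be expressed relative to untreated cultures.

1. Define a survivor by phalloidin and an intact nucleus. After 24 h in 500 μM cisplatin, nearly all basal hair cells remain but MYO7A is barely detectable, so antibody counts exaggerate death. At lower doses, fading precedes real loss.

2. Allow at least four organs per condition, including untreated controls, to cover variation between explants. Give parallel explants 24 h without drug afterwards, to see whether cells persist and staining returns.

3. Fix for 25 min in 3% formaldehyde. Block for 1 h in PBS with 1% BSA, 3% donkey serum and 0.2% saponin to limit background.

4. Incubate overnight with anti-MYO7A (1:100) and anti-cleaved caspase-3 (1:200). Follow with secondaries (1:100) and 0.25 μM phalloidin for 1–3 h, then Hoechst. These last two dyes reveal the cells that MYO7A misses.

5. Acquire confocal stacks, including high-gain MYO7A. Assign caspase-3 in side views, because supporting cells are strongly positive at 500 μM.

6. Count along 100 μm of basal turn, including MYO7A-negative hair cells with intact nuclei, and report the structural count as a percentage of control.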